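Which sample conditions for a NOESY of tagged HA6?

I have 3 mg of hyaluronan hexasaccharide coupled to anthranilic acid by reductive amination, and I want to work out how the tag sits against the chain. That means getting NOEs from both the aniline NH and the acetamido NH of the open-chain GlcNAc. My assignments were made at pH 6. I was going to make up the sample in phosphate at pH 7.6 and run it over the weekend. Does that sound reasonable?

Best answer: Your optimum may be nearer pH 9.4. Textbook rates predict that the amide vanishes above 9, yet this one can remain useful, while the aniline NH seems to need extra base to slow its exchange. That figure rests on a single compound, so take 1D spectra from pH 6 to 10 at your NOESY temperature, closely spaced beyond 8.5. Spend the weekend wherever the poorer of the two peaks looks best. Then compare proton and carbon shifts with your pH 6 assignments. Substantial changes mean your model may represent only the alkaline form.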